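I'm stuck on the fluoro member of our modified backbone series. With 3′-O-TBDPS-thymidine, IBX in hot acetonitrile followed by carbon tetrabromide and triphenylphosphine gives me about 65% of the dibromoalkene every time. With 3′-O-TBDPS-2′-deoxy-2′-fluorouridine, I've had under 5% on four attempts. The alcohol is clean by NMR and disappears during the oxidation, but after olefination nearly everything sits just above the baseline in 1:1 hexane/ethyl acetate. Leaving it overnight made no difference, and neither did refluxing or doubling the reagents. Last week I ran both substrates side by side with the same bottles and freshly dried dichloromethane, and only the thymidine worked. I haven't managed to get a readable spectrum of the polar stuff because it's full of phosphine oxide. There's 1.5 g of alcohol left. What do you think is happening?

I suspect the unprotected uracil. The 2′-fluorine favours a C3′-endo sugar, which may let the base react with the aldehyde. That mechanism is uncertain, but the remedy is to benzoylate N3. Pilot it on 200 mg, expecting roughly a third overall.

1. Dimethoxytritylate the 5′-hydroxyl, which would otherwise be esterified.
2. Add benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8) in pyridine for 3 to 4 hours at room temperature.
3. Work up, detritylate for an hour with 3% trichloroacetic acid and triethylsilane (3 equivalents) in dichloromethane, wash with bicarbonate and column.
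4. Confirm the NH signal is gone, then oxidise and olefinate as before.

The benzoyl can stay until the final ammonia deprotection.

If that fails with the benzoyl intact, oxidise 50 mg and take proton and fluorine spectra in dry DMSO-d6.

- A weak aldehyde signal near 9.5 ppm, with a CH near 5 ppm and exchangeable doublets near 6 ppm, indicates hydrate. Coevaporate three times with dry toluene (brief Dean–Stark if stubborn), recheck, and olefinate immediately.
- Vinyl signals, silanol or free base indicate decomposition. Switch to 1.3 equivalents of Dess–Martin, from 0 °C to room temperature.
- Clean aldehyde puts the fault in the olefination. Preform the ylide at 0 °C from 2 equivalents each of carbon tetrabromide, triphenylphosphine and zinc, which consumes dibromotriphenylphosphorane.

Fluorine NMR and LCMS will also let you examine the old polar material despite the phosphine oxide.

If a hydrate won't break, try a Moffatt oxidation, trap the aldehyde with N,N′-diphenylethylenediamine, then release and dry it just before use. If you ultimately want the alkyne, Ohira–Bestmann tolerates hemiacetals, though its base risks epimerisation and debenzoylation.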